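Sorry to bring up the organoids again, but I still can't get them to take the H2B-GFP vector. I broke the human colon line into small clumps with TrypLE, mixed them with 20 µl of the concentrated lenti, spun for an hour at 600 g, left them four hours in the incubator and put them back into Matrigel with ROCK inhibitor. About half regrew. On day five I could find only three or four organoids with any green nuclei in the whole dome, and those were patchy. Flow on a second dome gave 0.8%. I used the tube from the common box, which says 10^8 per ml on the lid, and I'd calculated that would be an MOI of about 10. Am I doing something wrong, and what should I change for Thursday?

Your method is broadly right, and my first suspect is the virus. The number on the lid may predate several thaws, and a titre measured on 293Ts greatly overstates what you get in organoids. Clumps come next, because only exposed cells get infected, which would also explain the patchiness.

For Thursday, I'd do the following:

1. Test the tube now on 293Ts, using 0.01, 0.1 and 1 µl on about 100,000 cells, and read at 48 to 72 hours. At the stated titre, 1 µl should turn roughly 60% green. If it falls far short, get a fresh prep. If there's no time, run this alongside and use an unthawed aliquot.
2. Start with small, actively growing, cystic organoids in Wnt-rich medium, about three to five days after splitting.
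3. Wash off the Matrigel thoroughly in cold medium, since it traps virus. Digest to single cells and groups of two to four, then count. Your 20 µl only gives an MOI of 10 for 200,000 cells.
4. Use about 50,000 cells in 250 µl of complete medium with 10 µM Y-27632 and 8 µg/ml polybrene, if you weren't already adding it. Try 20 and 60 µl of virus, plus a no-virus well with polybrene to check toxicity.
5. Keep the hour at 600 g, ideally at 32°C, followed by four to six hours in the incubator. Embed with Y-27632 for the first three days. Getting half to regrow is reasonable.

If the virus works on 293Ts but the organoids stay dark, check the promoter. CMV often silences in organoids, and EF1α or PGK is safer. If the promoter is fine, try transducing overnight on top of a Matrigel bed.

You only need a modest efficiency to make a line. Start selection after about three days if the vector has a resistance marker, or expand and sort. Keep any remaining domes, too, because picking and dissociating those green organoids could already get you there.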